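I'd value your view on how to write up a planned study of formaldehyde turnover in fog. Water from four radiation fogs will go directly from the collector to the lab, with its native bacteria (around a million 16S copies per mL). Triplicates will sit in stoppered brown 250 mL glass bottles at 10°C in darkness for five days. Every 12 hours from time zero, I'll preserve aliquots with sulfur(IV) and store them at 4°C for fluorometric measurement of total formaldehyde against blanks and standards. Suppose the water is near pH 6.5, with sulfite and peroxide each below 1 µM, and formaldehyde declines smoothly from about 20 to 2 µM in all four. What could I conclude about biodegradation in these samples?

Let's see what besides bacteria could remove 18 µM of formaldehyde, starting with the bottle. Dissolved formaldehyde is almost entirely hydrated, so even with equal volumes of air and water, we'd have only roughly 0.001% in the headspace. Repeated opening won't matter, and clean glass and an inert stopper are implausible sinks for 90% of such a soluble compound.

Next we have chemistry. Darkness removes photochemistry, and peroxide below 1 µM is far too scarce. Sulfite is equally scarce, and its adduct counts towards total formaldehyde anyway. Polymerisation and disproportionation are negligible at this concentration and pH.

Then there's the preservative. Sulfur(IV) binds formaldehyde as hydroxymethanesulfonate, which the assay must release, and it doesn't necessarily sterilise the aliquot. But with standards treated alike, incomplete recovery would affect every time point similarly. Any loss in the refrigerator would hit the earliest aliquots hardest if we analysed them together, flattening the decline.

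Can the bacteria manage it? We need roughly 0.15 µM per hour, or 0.15 femtomoles per initial 16S copy per hour. That is plausible for an active community containing methylotrophs, particularly if it grows.

So we can conclude that biodegradation is very likely the main cause of the loss in all four samples, averaging about 3.6 µM per day at 10°C in darkness. We should state that this attribution rests on excluding the alternatives, and a sterile-filtered bottle would confirm it directly. We should report it as a bottle rate, without claiming complete oxidation to CO₂ or the same rate in airborne droplets.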